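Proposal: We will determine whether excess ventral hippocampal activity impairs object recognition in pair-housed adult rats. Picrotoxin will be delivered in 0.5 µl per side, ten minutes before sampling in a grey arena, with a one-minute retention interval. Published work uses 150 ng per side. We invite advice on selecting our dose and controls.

Review: The design needs an intervention strong enough to alter a circuit yet mild enough to leave ordinary behaviour intact. Such margins can be narrow and may not transfer between laboratories. Once they are crossed, poor performance becomes hard to attribute. Here, disrupted object inspection could be credited to memory, inflating your effect.

The published dose can cause seizure-related signs in most rats and depress sample exploration without any aversive procedure, as can 100 ng. Readers would reasonably favour these explanations for a deficit, though causation is unproven. Other groups' findings are inconsistent, so please establish your own margin.

Specify a pilot with continuous observation covering testing and the first 30 minutes after infusion. Reduce the dose until shakes, twitching and convulsions are absent and sampling resembles that under saline. Since dorsal inactivation can impair one-minute recognition, hippocampal independence cannot be assumed either. Counterbalance your chosen dose with saline and 250 ng ventral muscimol.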